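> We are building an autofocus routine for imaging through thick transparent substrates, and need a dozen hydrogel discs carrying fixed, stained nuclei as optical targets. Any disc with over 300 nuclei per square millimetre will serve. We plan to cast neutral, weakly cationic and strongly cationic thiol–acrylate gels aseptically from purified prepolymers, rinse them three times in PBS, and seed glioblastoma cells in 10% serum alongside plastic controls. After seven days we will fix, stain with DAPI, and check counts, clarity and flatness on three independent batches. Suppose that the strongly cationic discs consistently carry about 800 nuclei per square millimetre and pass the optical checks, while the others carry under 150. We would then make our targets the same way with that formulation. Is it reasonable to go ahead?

Let's start with what 800 per square millimetre actually means. Something has to stay on the gel through fixation and washing, take up DAPI, and look like a nucleus under the microscope. That could happen without the cells being healthy. Strongly cationic surfaces are known to damage membranes, so the winning gel might be holding dead or dying cells while the others simply let theirs go.

Would that hurt us? It would if we were claiming that the gel supports growth, but we are going to fix the cells anyway. A nucleus that stays put and stains sharply is a usable focus target whenever its cell died. A viability assay wouldn't change our choice.

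Could the spots be something other than nuclei? A positive gel can bind loose DNA and serum components, so I could imagine haze or bright debris. But DAPI is itself positively charged, which argues against the gel soaking it up, and nuclei have a recognisable size and shape. Background bad enough to spoil focusing should have shown up while we were counting and checking clarity.

Then I wonder whether the nuclei sit at a well-defined height. Charged gels can swell and warp, and glioblastoma cells can clump. However, we check flatness and clarity after the full week of culture, fixation and staining, so we are inspecting the finished object. Heavy clumping would also be obvious in the images used for counting.

What about a lucky batch, or something leaching out after only three rinses? Three independent batches agree, and any effect of leaching is already included in their counts. We could lose half the nuclei and still clear 300. The poor counts on the other gels need no explanation for our purpose, because production will repeat the very process that passed.

So the thing we measured is the thing we need, and I'm quite confident that the uncertain biology doesn't matter here. Yes, let's make the dozen discs with the strongly cationic formulation, exactly as planned.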